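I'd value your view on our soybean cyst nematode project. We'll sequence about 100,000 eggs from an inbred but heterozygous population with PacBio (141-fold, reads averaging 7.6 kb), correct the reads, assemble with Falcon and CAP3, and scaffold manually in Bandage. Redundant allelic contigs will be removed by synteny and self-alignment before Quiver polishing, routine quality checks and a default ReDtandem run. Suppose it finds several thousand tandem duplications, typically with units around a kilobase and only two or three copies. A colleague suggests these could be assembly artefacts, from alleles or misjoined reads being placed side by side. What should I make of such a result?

I start from what ReDtandem sees, which is similar sequence repeated nearby in the assembly. It cannot tell how the copies got there, and a heterozygous pool could supply divergent alleles that an assembler joins end to end. Removing redundant contigs wouldn't remove those joins, and Quiver wouldn't reliably undo them.

But I then compare sizes. Two or three copies of a kilobase unit span about 2–3 kb, well within a 7.6 kb read. At 141-fold coverage, dozens of reads should cross a typical array and both flanks. If the locus were really single-copy, those reads would show one copy, and Falcon would have little support for two. Allelic misjoins are more plausible for long units and at CAP3 or manual joins, and I doubt those would generate thousands of short arrays.

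Could the reads themselves mislead me? Random chimeras don't recur at the same junction and are mostly removed during correction, while missed adapters produce inverted copies. Neither readily yields a consistent head-to-tail array.

I would therefore take most of these duplications as real, with your colleague's explanation accounting for a minority. To show this, I'd map raw reads to a sample of arrays and count copies between unique flanks, paying particular attention to long arrays and those at joins. An artefact would show the extra copy missing from essentially every spanning read. A mixture of copy numbers would indicate real variation among your nematodes, so I wouldn't claim that every duplication is fixed in the population.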